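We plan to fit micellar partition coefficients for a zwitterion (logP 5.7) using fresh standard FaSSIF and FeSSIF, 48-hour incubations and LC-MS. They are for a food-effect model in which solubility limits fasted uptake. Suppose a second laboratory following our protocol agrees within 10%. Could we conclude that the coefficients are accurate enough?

Both laboratories would be using the same simplified replica of a natural fluid. Agreement in that case shows repeatability, but says nothing about ingredients that neither included.

You would both be omitting fatty acids, and could agree closely on coefficients that put fasted exposure too high and the food effect too low.

The bias could dwarf your 10%. For a lipophilic zwitterion, fasted solubility can drop by around half with oleic acid, and fed solubility can move severalfold either way depending on pH. This is known from a single compound, so spend the extra effort testing yours. Run standard media beside versions containing oleic acid and cholesterol: 0.53 and 0.027 mg/mL for FaSSIF, and 6.5 and 0.72 mg/mL for FeSSIF. Derive one coefficient set from the standard pair and another from the supplemented pair, then assess their accuracy against exposure in fasting subjects.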